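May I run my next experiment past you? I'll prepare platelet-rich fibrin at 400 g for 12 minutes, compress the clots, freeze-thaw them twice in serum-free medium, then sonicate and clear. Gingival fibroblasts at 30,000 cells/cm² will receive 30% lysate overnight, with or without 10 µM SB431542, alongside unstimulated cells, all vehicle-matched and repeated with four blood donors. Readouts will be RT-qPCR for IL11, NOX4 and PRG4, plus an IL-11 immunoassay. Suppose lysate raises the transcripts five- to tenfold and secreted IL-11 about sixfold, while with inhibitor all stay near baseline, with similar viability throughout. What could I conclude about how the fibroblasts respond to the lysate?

You could conclude that the lysate activates TGF-β receptor signalling in gingival fibroblasts, and that induction of IL11, NOX4 and PRG4 depends on type I receptor kinase activity, most likely ALK5. For IL-11, the response carries through to secreted protein.

Since the argument rests on one inhibitor, I'd ask whether SB431542 could be suppressing these genes by some other route. It can affect a few unrelated kinases, but 10 µM is a standard working concentration at which it is fairly selective in cells. For an off-target effect to mislead you, the lysate would have to induce three TGF-β-responsive genes through a different pathway, and the compound would have to block that pathway almost completely too. Yet platelets are a rich source of TGF-β1, fibroblasts respond readily to it, and this dose blocks its receptor. The known action explains the whole pattern, so I don't think an off-target effect is a realistic alternative here. The compound does also inhibit the related receptors ALK4 and ALK7, but with a platelet lysate as the stimulus, TGF-β acting through ALK5 is much the likeliest route.

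The rest of the design fits that reading. Similar viability, with readouts staying near baseline, argues against the cells simply being poisoned, and matching the vehicle takes care of the solvent. A five- to tenfold rise is well beyond ordinary qPCR noise, and seeing it across four donors would show that it isn't peculiar to one person's blood. The inhibitor wells contain the same lysate yet little IL-11, so the sixfold increase reflects production by the fibroblasts.

I'd run it as planned. With those results, I'd write that platelet-rich fibrin lysate induces IL11, NOX4 and PRG4 expression and IL-11 secretion through TGF-β type I receptor kinase signalling.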